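A nuclear extract that barely cuts damaged DNA seems to lack repair enzymes. Yet it may have plenty, and adding more can reduce cutting further, probably because other proteins cover the DNA. Purified enzyme works well. In general, a good clean control cannot show that a test works in a crude sample.

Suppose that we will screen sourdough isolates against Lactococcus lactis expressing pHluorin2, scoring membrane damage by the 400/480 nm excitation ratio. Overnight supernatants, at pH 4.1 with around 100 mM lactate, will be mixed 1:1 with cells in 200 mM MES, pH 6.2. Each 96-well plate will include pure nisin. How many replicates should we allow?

Again the control is clean and the samples are not, so interference could recur unnoticed in every replicate.

| Role | Repair assay | Screen |
|---|---|---|
| Target | Repair enzyme | Membrane-damaging compound |
| Accompanying material | Other proteins | Acid and lactate |
| Reassuring control | Purified enzyme | Pure nisin |

In Listeria, such supernatant can erase both pHluorin2 peaks despite the MES, allowing false positives as well as false negatives. The mechanism is unknown. In Lactococcus this is a suspicion, but replicates could agree and all be wrong.

Before settling their number, compare excitation scans using raw and neutralized control supernatants. Neutralized wells should show two peaks. For screening, adjust supernatants to pH 6.2 with NaOH and add a 440 nm reading. Count a well as a replicate only if that reading is below the mean of those at 400 and 480 nm, and choose the number from the scatter among valid wells.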